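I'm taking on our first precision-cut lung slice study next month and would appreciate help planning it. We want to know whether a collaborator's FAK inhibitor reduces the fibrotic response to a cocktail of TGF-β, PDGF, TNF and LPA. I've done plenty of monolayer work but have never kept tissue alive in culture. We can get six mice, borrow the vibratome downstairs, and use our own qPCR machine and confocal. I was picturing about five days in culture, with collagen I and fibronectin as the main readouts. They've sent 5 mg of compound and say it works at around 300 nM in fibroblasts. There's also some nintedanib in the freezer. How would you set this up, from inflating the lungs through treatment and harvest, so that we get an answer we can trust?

Use two mice to pilot slicing and confirm induction, then four for the study, each supplying every condition. Your n is mice, so expect to detect only large effects.

Perfuse with PBS, inflate through the trachea with about 1 mL of 2% low-melting agarose at 37°C, tie off and chill for 20 minutes. Keep the syringe warm, since early gelling ruins inflation. Cut 300 µm slices and take 4 mm punches, avoiding large airways. Wash several times and rest overnight in DMEM/F12 with 0.1% FBS, antibiotics and amphotericin.

A usual cocktail is 5 ng/mL TGF-β1, 10 ng/mL each of PDGF-AB and TNF, and 5 µM LPA. Compare vehicle, cocktail, cocktail plus 0.3, 1 or 3 µM inhibitor (tissue often needs more), cocktail plus 1 µM nintedanib, and 3 µM inhibitor alone. Aliquot a 10 mM stock, match DMSO, pretreat for an hour and renew everything every 48 hours. To test reversal instead, start the drugs on day 2.

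On day 5, pool four to six punches per condition for Col1a1 and Fn1 qPCR. Practice extraction during the pilot, because agarose interferes. Stain others for collagen I and fibronectin, imaging blind and expecting fibronectin to respond more clearly. Check viability with resazurin to exclude toxicity, and blot for FAK pY397 so that a negative result is interpretable.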